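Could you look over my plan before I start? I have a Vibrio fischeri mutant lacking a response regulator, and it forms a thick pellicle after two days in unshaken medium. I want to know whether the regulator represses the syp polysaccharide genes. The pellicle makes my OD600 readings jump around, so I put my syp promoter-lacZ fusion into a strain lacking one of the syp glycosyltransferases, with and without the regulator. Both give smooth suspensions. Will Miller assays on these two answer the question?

A quick result from those two could credit the regulator with repression that hardly exists in a real pellicle. Although both lack the glycosyltransferase, that loss can change how the promoter responds to the regulator, even if you have touched no other regulatory gene. You need to measure cells that still make the polysaccharide.

1. Put the same fusion into wild type and the regulator single mutant. These are your primary comparison. Keep your two smooth strains alongside them.

2. Grow independent cultures of all four together, unshaken for two days. Shaking may change the answer.

3. Harvest and homogenize each whole culture, pellicle included. This is a sensible but unvalidated precaution, so check that replicate aliquots agree.

4. Calculate Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600). If lumps remain, lyse thoroughly and normalize all four strains to total protein in the assayed lysate.

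5. Give the regulator's effect in each background as a fold change and an absolute difference. Compare the fold changes using the interaction term of a two-way ANOVA on log activity.

6. If the backgrounds agree, you can use the smooth pair under these conditions. If only the smooth pair responds, rebuild the strains to exclude secondary mutations. Should that pattern persist, call it background dependent and base your statement about normal pellicles on the intact pair.

7. If the intact pair barely differs, examine other matrix components, such as cellulose, with deletions and reporters. Your pellicle could require Syp even though this regulator scarcely affects its transcription.

The evidence for this problem is narrow and its mechanism is unproven, so I cannot predict its size or direction for your regulator. Your four strains will show whether it applies.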